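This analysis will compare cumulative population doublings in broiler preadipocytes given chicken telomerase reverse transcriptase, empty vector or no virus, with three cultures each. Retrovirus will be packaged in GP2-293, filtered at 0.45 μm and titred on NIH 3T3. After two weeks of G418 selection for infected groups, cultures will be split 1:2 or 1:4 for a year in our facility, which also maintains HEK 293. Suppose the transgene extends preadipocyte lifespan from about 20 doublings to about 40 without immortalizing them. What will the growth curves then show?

Each 1:2 split adds about one doubling and each 1:4 split about two, so cumulative curves rise while cells divide and flatten at senescence. Overgrowth by HEK 293 or packaging cells would produce sustained growth with no plateau. However, filtration removes packaging cells, and a handling accident is unlikely to affect all three transgene cultures alone, so this does not alter the expectation.

The uninfected and empty-vector curves will level off near 20 doublings. The telomerase curves will continue beyond them, then slow and level off near 40, which should fall within the year. We will read that later plateau as a roughly twofold extension of lifespan without immortalization.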